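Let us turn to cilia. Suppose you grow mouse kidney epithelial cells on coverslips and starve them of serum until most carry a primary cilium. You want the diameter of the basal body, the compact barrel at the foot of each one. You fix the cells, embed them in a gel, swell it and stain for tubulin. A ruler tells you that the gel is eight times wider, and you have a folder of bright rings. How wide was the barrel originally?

Most of you would divide by eight, which assumes that the barrel stretched as much as its surroundings. Whether it did depends heavily on how long you anchored the proteins.

With methacrolein, use 0.1% at 37 °C for seven to ten minutes, then wash straight away in PBS, all before gelation. Much less time gives undersized rings, and so does more. A centriole loses about a seventh of its expanded width by twenty minutes. After three hours it enlarges only some five times, probably because it is overfixed. Five divided by eight is about 0.6, so your answer would be some forty percent low.

A basal body is a modified centriole, which makes this a sensible starting point, but the evidence is slim and you must verify it. Take about twenty end-on views at the same height, and divide their mean diameter by a native value obtained independently with the same label. If you do not recover the ruler's factor, try three, seven, ten and twenty minutes, and then refine denaturation until you do.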